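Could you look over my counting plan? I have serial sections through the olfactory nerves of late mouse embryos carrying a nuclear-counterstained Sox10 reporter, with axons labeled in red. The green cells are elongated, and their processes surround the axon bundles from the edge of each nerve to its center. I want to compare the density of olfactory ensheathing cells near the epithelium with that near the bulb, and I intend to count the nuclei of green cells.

Go ahead and count with your reporter. It would mislead you if it missed the cells that wrap the axons. That happens in larval Xenopus, where sox10-GFP shows only a few round, mostly superficial cells and vimentin staining is needed to reveal the sheath. Your green cells already surround bundles at every depth, and Sox10 is an established marker of developing ensheathing cells in mice, so you have no reason to change markers.

1. Define one region near the epithelium and another near the bulb, using landmarks that you can find in every embryo.
2. Choose sections at regular intervals from a random starting point, spaced so that no nucleus can appear twice.
3. Collect confocal stacks of the reporter, axons, and nuclei with consistent settings. Cover the full width of the nerve so that its edge and core are both represented.
4. Outline the nerve in the axon channel. Multiply the outlined area by the depth you will count through to obtain the sampled volume.
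5. Count each nucleus that lies within a green cell body. Step through individual planes, because a projection can place a green process over an unrelated nucleus. Count nuclei touching one boundary of the sample and exclude those touching the opposite boundary.
6. Divide the count by the sampled volume for each region. Compare the two densities within each embryo, and treat embryos as your independent replicates.

Experience with these markers is mixed across labs, so confirm as you count that the wrapping pattern holds in both regions. Your existing channels are enough for that. Report the result as the density of reporter-positive ensheathing cells, and include a cross-section showing their processes around the axons.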